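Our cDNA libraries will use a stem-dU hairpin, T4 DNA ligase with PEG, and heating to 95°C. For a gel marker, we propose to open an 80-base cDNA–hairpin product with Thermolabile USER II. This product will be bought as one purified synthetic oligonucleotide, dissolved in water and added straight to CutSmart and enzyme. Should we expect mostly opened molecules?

Review: Adding a substrate straight to a digest raises the question of what comes with it, since remnants of earlier reactions can hold an enzyme back. In a heated ligase/PEG mixture, USER II opens only about a tenth of ligated product, for reasons unknown, which is why library ligations need a column first.

That problem requires the used mixture, and this oligonucleotide will never have been in one. It arrives pure and enters fresh buffer, with its dU in the favourable stem position.

Expect most of it to open. Proceed as written, combining 16 µL of oligonucleotide with 2 µL each of 10× CutSmart and USER II for 15 minutes at 37°C.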